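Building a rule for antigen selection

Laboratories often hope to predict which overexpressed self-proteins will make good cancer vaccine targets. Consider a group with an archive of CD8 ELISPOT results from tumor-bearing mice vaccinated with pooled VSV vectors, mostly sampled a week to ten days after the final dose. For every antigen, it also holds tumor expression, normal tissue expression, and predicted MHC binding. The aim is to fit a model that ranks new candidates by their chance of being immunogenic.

The usual approach labels each antigen positive or negative from the archive, but these negative labels are unreliable. A self-antigen response can grow between days 10 and 30, when antiviral responses are expected to shrink, and at pooled doses it may be detectable only at the later time. A model trained on early labels could learn to penalize useful antigens that respond slowly.

Repair the labels before fitting. Annotate each result with its dose per vector and days since the last dose, and mark every early negative as unresolved. Retest those antigens at equal dose per vector, harvesting at about day 30 with blockade-only controls where relevant and irrelevant-vector controls matched for date, total dose, and checkpoint treatment. Label an antigen positive if its specific, background-subtracted count per million CD8 cells exceeds the vector control. Label it negative only after it also fails a late, individual test at full dose.

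Do not estimate late counts by multiplying early ones. The delay is thinly documented and no general fold increase is known. Comparing old and new labels will show how much it matters locally.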